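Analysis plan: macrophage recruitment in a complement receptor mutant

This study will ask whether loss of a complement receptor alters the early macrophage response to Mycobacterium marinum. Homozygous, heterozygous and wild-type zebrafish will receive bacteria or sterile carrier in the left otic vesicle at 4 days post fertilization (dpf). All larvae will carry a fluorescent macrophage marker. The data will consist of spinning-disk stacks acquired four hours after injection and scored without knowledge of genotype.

A quick count confined to the vesicle would underestimate recruitment and could wrongly suggest that the genotypes behave alike. Although that count suits 3 dpf larvae, macrophages at 4 dpf enter less readily and gather in the adjoining tissue.

The primary outcome will therefore be the number of macrophages inside the vesicle plus the number in a surrounding zone. Images will cover both, and each component will also be reported.

The zone will extend to the distance from the wall at which macrophage density profiles meet in infected and carrier-injected pilot wild types. Its width will be frozen before genotypes are compared.

Comparisons will use net recruitment, defined within each genotype as the mean infected total minus the mean carrier total, to allow for resident cells and injection injury.

As reduced entry is supported only by qualitative imaging, several larvae will be filmed from one to five hours to verify where cells accumulate. Sensitivity analyses will use moderately narrower and wider zones. This experiment alone will not establish that any defect is specific to infection.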